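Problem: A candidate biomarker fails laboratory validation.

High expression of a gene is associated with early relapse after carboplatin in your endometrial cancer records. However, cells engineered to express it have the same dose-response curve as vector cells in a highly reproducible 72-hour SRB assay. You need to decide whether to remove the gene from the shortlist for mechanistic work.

Carboplatin damages DNA slowly, and protein stains cannot distinguish surviving cells from those yet to die. This may explain why large resistance sometimes appears only later, however reproducible the early overlap. Support for this is limited, so check directly before removing the gene.

Action: Repeat with parallel 72-hour and 120-hour exposures, at least three times. Include lower concentrations and keep untreated wells subconfluent. Scale each line to its own untreated signal and compute IC50(engineered)/IC50(vector) at both times. Confirm a late increase with PARP and caspase-3 cleavage. Downgrade the candidate on these grounds only if the later curves also overlap.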